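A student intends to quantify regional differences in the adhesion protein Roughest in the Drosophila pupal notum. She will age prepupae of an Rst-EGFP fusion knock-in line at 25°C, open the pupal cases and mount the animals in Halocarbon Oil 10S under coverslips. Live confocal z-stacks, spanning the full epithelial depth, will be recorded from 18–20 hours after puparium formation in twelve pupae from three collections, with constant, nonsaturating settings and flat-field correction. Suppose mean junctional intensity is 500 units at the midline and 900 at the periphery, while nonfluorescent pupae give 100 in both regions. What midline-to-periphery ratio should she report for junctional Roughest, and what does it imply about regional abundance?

The nonfluorescent pupae show that 100 units in each region come from autofluorescence and detector offset, so she should subtract that before dividing. This leaves 400 units at the midline and 800 at the periphery. The raw ratio of 0.56 would understate the contrast.

You might wonder whether EGFP changes where Roughest accumulates. A knock-in retains the native regulatory sequences, and both regions contain the same fusion, so any uniform effect on stability or brightness cancels. To create this pattern, the tag would need a twofold effect specific to one region. That is possible in principle, but nothing here suggests it, particularly if the flies develop a normal notum.

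The curvature of the notum also deserves thought, because the periphery lies farther from the coverslip and flat-field correction does not remove losses with depth. However, those losses would normally dim the periphery, which is the brighter region here, so they would tend to mask the difference. Stacks spanning the epithelium prevent junctions from being missed as the surface curves away, and the oil reduces refraction at the cuticle. Provided she measures the junctional level in the same way in both regions, I would not expect geometry to produce a twofold excess.

She should report a midline-to-periphery ratio of (500 − 100)/(900 − 100) = 0.50. At 18–20 hours after puparium formation, midline junctions carry about half as much Rst-EGFP per unit of measured junction as peripheral ones, which is reasonable evidence that junctional Roughest is about twice as abundant at the periphery. This describes junctional concentration, and does not by itself give total protein per cell or show whether synthesis, trafficking or turnover causes the difference.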